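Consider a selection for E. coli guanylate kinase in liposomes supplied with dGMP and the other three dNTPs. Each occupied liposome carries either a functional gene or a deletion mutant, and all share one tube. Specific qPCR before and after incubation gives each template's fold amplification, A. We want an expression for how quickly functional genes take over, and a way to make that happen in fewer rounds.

Start with 30 mol% cholesterol and compare separately loaded populations alone and mixed 1:1 after thawing, with DNase outside. The reasoning follows from the counts.

Alone, mutants amplify by a background factor b. Beside producers, escaping nucleotides, although charged, add a gain c. Thus c = A_mutant,mixed − A_mutant,alone, and separate loading excludes co-encapsulation as its source. Each round multiplies the functional-to-mutant ratio by A_functional,mixed/(b + c). Unmixed controls omit c and overstate enrichment. Cholesterol tightens packing, shrinking c without eliminating it. The optimum is unknown, so measure enrichment without cholesterol too.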